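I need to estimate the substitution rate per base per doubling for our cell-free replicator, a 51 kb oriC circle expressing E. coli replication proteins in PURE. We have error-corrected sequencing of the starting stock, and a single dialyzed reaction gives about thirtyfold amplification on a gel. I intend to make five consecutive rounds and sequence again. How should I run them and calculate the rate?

Your rate depends on counting doublings of intact circles. With plain transfers, shorter circles can accumulate and distort both total DNA yield and read coverage. They probably originate from broken, religated DNA, and crowding can suppress them over a short series without compartments.

Include 8% (w/v) dextran 200,000 in the reaction and outer buffer throughout, starting at 50 pM template. After each round, dilute an aliquot fivefold into replication buffer with supercoiling and repair enzymes and RNase A for 15 minutes at 37°C. Measure the full-length supercoiled band against standards on 0.5% agarose. Calculate F as output divided by input, and dilute the unpurified reaction F-fold into fresh mix.

Total doublings are D = Σ log2(F), about 25 if your yield holds. Estimate the rate as (final − initial substitutions per sequenced base)/D. Examine oriC separately, because selection there can inflate the estimate.

This protection has limited support, so follow a dextran-free series for at least three rounds, and inspect your reads for deletions too rare to show on a gel.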